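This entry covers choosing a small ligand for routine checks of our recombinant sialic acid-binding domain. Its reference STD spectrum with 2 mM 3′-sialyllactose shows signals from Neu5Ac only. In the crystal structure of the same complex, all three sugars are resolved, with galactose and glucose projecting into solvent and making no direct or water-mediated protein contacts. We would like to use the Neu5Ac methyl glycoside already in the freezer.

1. Accept Neu5Ac as the binding unit. Signals confined to a terminal sugar mislead when its neighbour touches the protein through hydroxyls or near unresolved protons. The structure excludes such contacts here, so no linkage comparison is needed.
2. Use 2 mM 2-O-methyl-α-Neu5Ac, because it preserves the bound sugar's α configuration.
3. Record with 30 µM protein and 2 s saturation at 288 K, keeping these fixed so that batches are comparable.
4. Log the acetyl peak's difference intensity divided by its off-resonance intensity, since this strong singlet is easy to measure.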